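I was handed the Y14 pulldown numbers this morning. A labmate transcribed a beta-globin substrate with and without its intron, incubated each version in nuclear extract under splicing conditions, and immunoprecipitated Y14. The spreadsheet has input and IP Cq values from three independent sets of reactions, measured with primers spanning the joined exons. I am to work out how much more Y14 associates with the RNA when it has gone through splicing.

A rushed comparison of raw IP Cq values would confuse binding with RNA abundance, because only part of the precursor gets spliced. I need to correct each pulldown for its own input.

Can I then divide by the intronless version? I would hesitate if I were using a cellular intronless mRNA to represent zero binding. In cells, eIF4A3 and Casc3 bind that class weakly, which can make targets look less enriched than they are. Labs disagree on individual transcripts, so I would check any such negative with a control IP and depletion.

These RNAs, though, were incubated in a tube to measure what splicing adds. Whatever Y14 binds without splicing belongs in my baseline, so the usual control is right.

I will calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), with f being input volume over the volume used per IP. Then I will divide spliced recovery by intronless recovery within each set, average the three log ratios, and report the fold preference for spliced RNA.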